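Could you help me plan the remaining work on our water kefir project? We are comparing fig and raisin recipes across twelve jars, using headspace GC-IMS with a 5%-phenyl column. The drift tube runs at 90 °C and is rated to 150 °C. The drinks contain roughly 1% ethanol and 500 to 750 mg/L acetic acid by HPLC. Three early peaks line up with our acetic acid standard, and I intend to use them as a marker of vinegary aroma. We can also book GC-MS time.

First find out whether those peaks belong to the acid. In fermented milk, your concentrations can go unseen by IMS, while ethyl acetate and diacetyl can supply a convincing imitation. HPLC proves only that the acid is in the jar. The evidence is limited, differs among labs and may not transfer to water kefir, so the first two steps matter most.

1. Inject acetic acid, ethyl acetate, diacetyl and ethanol individually, and overlay them before naming monomers, dimers or trimers. Look for ethanol tails near 1.05 and 1.14 times the reactant ion drift time, which can last 100 seconds or longer.

2. Spike a drink with acid, restore its original pH and compare it with an unspiked portion. Alternatively, measure a similar drink with little yeast activity and equal or higher assayed acid. Peaks that fail to grow or appear are unlikely to be the acid. A sensitive instrument may show a real response.

3. If the acid is unsupported, tentatively reassign only peaks matching your ester or diacetyl standards. Record the overlaps and take acid values from HPLC.

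4. Book the GC-MS and include m/z 43 and 45. Starting above 47 to avoid ethanol loses the acid's strongest ions and the ester's main one. Expect diacetyl to be easier to confirm.

5. Only if peaks overlap, measure 50 ppm acid with 0.1 ppm diacetyl at drift tube temperatures from 60 to 140 °C. Heat moves diacetyl to shorter drift times relative to the acid, but it can leave one acid peak and land on another, so cover the full range and watch for a mixed dimer. Take the lowest temperature that separates them, perhaps near 120 °C. Heating adds noise and may not improve sensitivity. A polar column should resolve remaining coelution.

6. Repeat the standards at your chosen temperature, then verify separation in your most alcoholic jar, examining ethyl acetate separately.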